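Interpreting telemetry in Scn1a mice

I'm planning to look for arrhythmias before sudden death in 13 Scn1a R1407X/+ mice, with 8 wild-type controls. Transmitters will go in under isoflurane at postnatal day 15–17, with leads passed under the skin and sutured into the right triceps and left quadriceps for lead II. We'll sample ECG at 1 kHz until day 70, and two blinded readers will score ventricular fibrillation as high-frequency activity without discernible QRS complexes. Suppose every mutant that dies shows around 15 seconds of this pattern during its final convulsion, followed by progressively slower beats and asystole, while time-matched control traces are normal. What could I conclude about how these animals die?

Your electrodes sit in limb muscles, which contract intensely during a convulsion. Their electrical activity can match or exceed the ECG and bury the QRS complexes, producing exactly the pattern you define as fibrillation. Fifteen seconds is a plausible length for a tonic seizure, and the slowing beats afterwards would fit a heart that kept beating and then became hypoxic through apnoea. Blinding cannot remove this artefact, and controls that are not convulsing will not have it.

To distinguish the possibilities, look for QRS complexes continuing through filtered traces, and compare nonfatal convulsions on synchronised video. Move the leads to the chest wall and add EMG and breathing measurements. Ideally, also record arterial pressure, because true fibrillation abolishes the pulse.

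As planned, you could conclude that these mice die in association with a convulsion, followed by bradycardia and asystole. You could not conclude that they fibrillate or that death is primarily cardiac. The 15 seconds are most likely muscle artefact, and the underlying rhythm should be reported as undetermined.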